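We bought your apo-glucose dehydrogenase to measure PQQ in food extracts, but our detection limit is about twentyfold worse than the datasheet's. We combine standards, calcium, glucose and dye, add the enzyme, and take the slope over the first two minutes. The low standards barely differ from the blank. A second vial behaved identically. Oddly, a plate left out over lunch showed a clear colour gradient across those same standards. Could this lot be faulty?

The lot is probably fine. Your lunchtime plate suggests that the enzyme needs longer to bind PQQ. The apoenzyme only becomes active once it has taken up PQQ and calcium, which is slow at low concentrations, so an immediate two-minute read misses most of the signal from your low standards.

Preincubate the enzyme with standards or extracts and calcium, leaving out glucose and dye. Follow the datasheet's reconstitution conditions if given, or start with 1 mM calcium chloride for 30 minutes at 25°C, near pH 7. Avoid phosphate, citrate and EDTA, which tie up calcium. Then add glucose and dye to start the reaction, keeping the timing the same for every well.

To confirm this, compare a blank and two low standards after 0, 15, 30 and 60 minutes of preincubation, and choose the shortest time giving near-maximal separation. If the slopes are still shallow, read for 10 to 20 minutes. If the blank is high, use fresh dye protected from light and disposable plasticware, since traces of PQQ carry over easily. For food extracts, include a spiked sample to check recovery and a no-enzyme blank, because ascorbate and polyphenols can reduce the dye directly.

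If sensitivity still falls well short with freshly diluted standards, send us the lot number and raw traces so we can investigate.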